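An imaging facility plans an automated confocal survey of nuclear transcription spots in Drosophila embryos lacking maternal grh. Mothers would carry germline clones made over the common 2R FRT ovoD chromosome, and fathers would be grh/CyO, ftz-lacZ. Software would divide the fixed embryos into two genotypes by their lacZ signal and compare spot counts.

**1. What stops this survey before imaging begins?**

The intended mothers die, because that ovoD chromosome is zygotically lethal over grh alleles.

**2. How should the facility get embryos?**

It should induce FLP recombination in FRT42D grh/FRT42D GFP females, use non-GFP fathers, and hand-pick GFP-negative embryos before fixing. With maternally expressed GFP, only mutant clones give dark eggs.

**3. May the software call stripeless embryos zygotic nulls?**

No, because balancer carriers may also be blank. It should output "unknown" unless stage-matched GFP-negative and GFP-positive siblings, stained in parallel, are each about half striped.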